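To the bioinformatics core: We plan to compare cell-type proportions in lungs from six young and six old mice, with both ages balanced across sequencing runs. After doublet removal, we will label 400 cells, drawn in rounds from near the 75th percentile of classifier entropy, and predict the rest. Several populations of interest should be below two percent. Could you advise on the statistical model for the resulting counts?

Reply: Confounding of age with sequencing run would normally be our first concern, but your balanced design takes care of it.

Your counts, however, will come from a model taught on a narrow range of moderately hard examples. Such training omits the hardest cases and gives up representative coverage, which probably explains why it can underperform having no strategy at all. Later statistics then inherit the model's mistakes.

In your lungs, the omitted cases may include those small populations. If they are absorbed into commoner neighbors, a real change with age could be diluted or credited to the wrong type. We cannot predict the direction for each population, and additional mice would not repair a systematic misassignment.

Please change the labeling first. The 75th percentile is not a safe halfway house: in data cleared of doublets, it trains poorer classifiers than random selection. Keep your doublet removal, pick about 20 initial cells by markers for all expected types, and fit a random forest on about 20 principal components. Label the ten most uncertain cells, retrain, and continue to 400, rejecting doubtful profiles one by one. Confirm that each small population appears among the labels, and then send us per-mouse counts for a beta-binomial analysis with age and run as predictors.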